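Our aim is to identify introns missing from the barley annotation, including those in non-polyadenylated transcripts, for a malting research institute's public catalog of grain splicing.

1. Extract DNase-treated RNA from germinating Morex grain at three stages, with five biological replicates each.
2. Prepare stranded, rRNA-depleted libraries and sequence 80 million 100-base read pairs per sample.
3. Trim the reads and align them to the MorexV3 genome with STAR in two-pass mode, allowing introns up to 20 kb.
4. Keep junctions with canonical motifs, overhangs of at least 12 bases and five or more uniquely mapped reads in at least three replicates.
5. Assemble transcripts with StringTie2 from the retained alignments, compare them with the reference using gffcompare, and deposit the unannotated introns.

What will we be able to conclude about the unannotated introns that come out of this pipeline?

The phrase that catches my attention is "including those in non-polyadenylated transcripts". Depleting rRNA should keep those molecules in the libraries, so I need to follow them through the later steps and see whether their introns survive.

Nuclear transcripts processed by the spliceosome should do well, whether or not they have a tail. What else comes in with them, though? Keeping untailed RNA also keeps nascent transcripts full of intronic repeats, and barley has an enormous supply of similar transposon copies. An unspliced read with a mismatch or two may align better if STAR places its ends in neighbouring copies and calls the distance between them an intron. Canonical motifs can occur there by chance, the split placement can be the unique best one, and every replicate offers the same opportunity. Step 4 could therefore pass false junctions, which selecting unannotated introns would then concentrate.

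I would not call this output a set of real introns until it has been screened for that error. Before assembly, test whether the sequences around the two splice sites resemble each other. Remove the supporting alignments when those similar flanks have many genomic copies, or when the supposedly spliced sequence exists unbroken in the genome. This spares junctions whose only fault is lying in a repeat. Run StringTie2 on the cleaned alignments and deposit the remaining unannotated introns as supported candidates, stating how many were removed.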